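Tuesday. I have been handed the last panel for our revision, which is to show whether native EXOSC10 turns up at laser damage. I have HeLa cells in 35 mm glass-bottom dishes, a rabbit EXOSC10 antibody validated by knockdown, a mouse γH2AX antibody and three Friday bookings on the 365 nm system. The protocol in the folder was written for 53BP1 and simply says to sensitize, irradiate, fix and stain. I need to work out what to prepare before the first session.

The difference from 53BP1 is where my protein starts. EXOSC10 is packed into nucleoli, so they will dominate my pictures, and there is probably little free protein to go anywhere else. If I copy that protocol, I could spend three Fridays calling real stripes negative. I need to get it into the nucleoplasm first, which means an hour in 40 nM actinomycin D.

I must resist adding extra for luck. At 40 nM the drug mainly stops RNA polymerase I. At micromolar levels it also stops polymerase II, whose transcription the recruitment seems to need.

Tomorrow I will stain undamaged cells with and without the treatment. I want to see dominant nucleoli without it, and dimmer nucleoli with a brighter nucleoplasm after it. Ethynyl uridine labelling will tell me whether nucleoplasmic transcription carries on.

On Thursday evening I will add 10 µM BrdU. On Friday each dish gets 2 µL of 40 µM actinomycin D in its 2 mL of medium, one hour before its turn at the laser. I will stagger the additions to match the queue and put the drug in the imaging medium too. Then I will irradiate, wait 30 minutes, fix and apply both antibodies.

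I need two extra dishes. One gets the drug without the laser, since an intercalator that stresses nucleoli might raise γH2AX by itself. The other gets the laser without the drug. The benefit has only been described qualitatively, so that dish will show me how much I gain.

For the panel, I will report the percentage of γH2AX stripes that also show EXOSC10, from 20–30 cells per preparation on each of the three Fridays. The legend must state the pretreatment, because brightness and timing may differ in untreated cells. If anyone asks for RAD51 foci afterwards, those dishes get no actinomycin D.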